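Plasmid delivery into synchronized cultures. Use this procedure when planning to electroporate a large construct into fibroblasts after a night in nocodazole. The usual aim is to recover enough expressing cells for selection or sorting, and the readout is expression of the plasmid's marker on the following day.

1. Calculate 83% of your normal voltage as the starting setting. With a large plasmid and 4 mm cuvette, 300 V kills most pretreated cells in one mouse fibroblast line, but 250 V leaves most alive.
2. Pool floating and attached cells, because mitotic cells detach easily.
3. Give equal live-cell aliquots the reduced voltage, the normal voltage or no pulse, using identical DNA. This local comparison matters because laboratories obtain differing results.
4. Count live transfected cells next day, since percentages hide losses. The unpulsed aliquot shows baseline survival.
5. Adopt the voltage with the higher count.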